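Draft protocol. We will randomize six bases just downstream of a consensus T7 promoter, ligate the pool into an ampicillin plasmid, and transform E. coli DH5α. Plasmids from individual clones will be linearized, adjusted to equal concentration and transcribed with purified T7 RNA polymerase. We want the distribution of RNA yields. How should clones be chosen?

Comments. Uneven miniprep yields won't matter, since templates are equalized. More interesting is that a mixture passes through cloning before being surveyed, and recovery that favours some sequences distorts a survey. Amplifying a marker gene from mixed Vibrio species skews their shares, for example, possibly in part through primer affinity.

Near-optimal bacterial promoters can mostly vanish during cloning, even with weak translation, leaving a false ceiling and dampening motifs, which is why they need low-activity and promoterless controls. But that requires the promoter to fire in the host. DH5α has no T7 polymerase, and its own enzyme doesn't recognize T7 promoters, so ordinary random picking is appropriate.

1. Pick 90 colonies at random, giving about a 99% chance of including a variant from the top 5%.
2. Sequence each insert.
3. Transcribe each in duplicate, and report the median and spread.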